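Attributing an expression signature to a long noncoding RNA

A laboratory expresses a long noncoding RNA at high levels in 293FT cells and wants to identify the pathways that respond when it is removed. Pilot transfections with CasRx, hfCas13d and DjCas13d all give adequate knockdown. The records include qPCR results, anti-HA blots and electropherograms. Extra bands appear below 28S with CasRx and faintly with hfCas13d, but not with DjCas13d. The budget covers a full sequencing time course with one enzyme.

The pathway list will be meaningful only if the enzyme leaves other transcripts largely alone. An abundant target can trigger widespread collateral cleavage, whose consequences resemble a biological response to knockdown.

The electropherograms seem to favor DjCas13d, but they should neither select nor eliminate a candidate. Cutting 28S rRNA may be a substrate preference of CasRx and its derivatives. DjCas13d can alter hundreds of genes with its host's rRNA intact, while hfCas13d can yield fragments and alter far fewer. Integrity numbers and depletion of the Cas13 protein are also unreliable guides. The choice should rest on what happens to a bystander transcript.

First, place each enzyme in an identical backbone carrying untargeted mCherry. Use matching spacers with each ortholog's own direct repeat. Transfect three or four replicates with the targeting guide and as many with a non-targeting guide, expressing the noncoding RNA throughout.

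Second, measure knockdown and fixed-exposure fluorescence at 48 hours, and calculate for each enzyme:

Retention = (targeting signal − background) / (non-targeting signal − background)

Among enzymes with comparable knockdown, prefer the value nearest one. The enzyme-by-guide interaction in a two-way ANOVA shows whether the difference exceeds replicate variation.

Third, blot HA in the non-targeting wells, since equal plasmid can give severalfold differences in protein. If the more damaging enzyme is less abundant, excess expression cannot explain its behavior. Otherwise, reduce its plasmid, make up the mass with filler DNA, and repeat.

Finally, resolve a tie or confirm a critical choice by triplicate RNA-seq against each enzyme's own control. Count changes in both directions at adjusted p below 0.1 and at least 1.4-fold, remembering that these include downstream responses.

The likely choice for the time course is hfCas13d, although it can still lower the reporter. That expectation rests on limited evidence from transfected, overexpressed targets, and may not extend to scarce transcripts or viral delivery.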